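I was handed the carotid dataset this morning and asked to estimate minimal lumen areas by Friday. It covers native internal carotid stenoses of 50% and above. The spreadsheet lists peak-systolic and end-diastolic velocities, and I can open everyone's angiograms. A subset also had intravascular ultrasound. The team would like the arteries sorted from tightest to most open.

My instinct is to sort by velocity, but that would push long lesions too far up the list. I would have expected their resistance to slow the blood. In fact, from about 7 mm, they tend to run faster. For a 6 mm² lumen, I should expect around 2.4 m/s at 8 mm long and 3.1 m/s at 20 mm.

So my main job is a new column for total length, L, in mm. I'll take the longest angiographic view in diastole and include all of the narrowing, even where it is below 50%. Intravascular probes move with the pulse, so I won't use those lengths. Duplex would be an unvalidated fallback needing a second reader.

After confirming that the listed velocities are the maxima in m/s, I'll work out A = 0.31 × L/(PSV − 2.02) from systole and A = 0.12 × L/(EDV − 0.63) from diastole, both in mm². A large discrepancy sends me back to the images. Velocities at or below the subtracted constants yield nothing usable, probably a quarter of my rows or more, and those just above are unstable. I'll throw out areas bigger than the normal distal lumen and tag lesions shorter than about 7 mm, where length seems not to matter.

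I also need to separate out heavy calcification, near-occlusion and contralateral stenosis of at least 50%, plus any stray stents or other vessels, since the equations aren't established there.

Not every lab finds this relationship, so I'll test it. My reference areas will come from intravascular ultrasound, as circles drawn from angiographic diameters could almost halve them. I'll refit velocity against L/A on part of that subset and re-examine the cutoff. On the remainder, the model must beat velocity alone, without errors drifting with length.

My cover note will say that inverting a noisy fit can inflate differences, and that these rough areas cannot determine treatment by themselves.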